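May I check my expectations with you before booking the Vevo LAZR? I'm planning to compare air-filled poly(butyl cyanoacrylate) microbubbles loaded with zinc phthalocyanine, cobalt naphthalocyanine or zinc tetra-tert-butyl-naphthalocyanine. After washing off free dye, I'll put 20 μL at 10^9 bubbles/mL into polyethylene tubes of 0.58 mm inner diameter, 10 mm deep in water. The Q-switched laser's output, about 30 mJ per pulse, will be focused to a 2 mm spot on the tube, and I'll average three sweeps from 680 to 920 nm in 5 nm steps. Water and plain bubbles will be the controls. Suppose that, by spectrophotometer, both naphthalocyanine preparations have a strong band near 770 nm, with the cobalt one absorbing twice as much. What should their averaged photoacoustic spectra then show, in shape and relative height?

On absorption alone, both naphthalocyanines should peak near 770 nm, with cobalt roughly twice as high, perhaps a little more because it converts nearly all its excitation into heat. Zinc phthalocyanine should be strongest at the 680 nm edge, and the controls should be weak.

That assumes the sample survives the measurement, so let me check the fluence. A 2 mm spot covers about 0.031 cm², so 30 mJ gives roughly 950 mJ/cm². That is some fifty times the 20 mJ/cm² typical of imaging, and 10 mm of water removes little of it. With dye concentrated in thin polymer shells, I'd expect bleaching and shell rupture. The illuminated volume is only about half a microlitre, and there is no flow to replace it.

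You also pass through eighteen wavelengths before reaching 770 nm, so damage starts on the band's rising edge. The first sweep would probably peak early and sag, and later sweeps would be weaker. The two dyes need not degrade equally, so the loss won't cancel in their ratio.

I'd attenuate to about 0.5 mJ or widen the beam to about 15 mm, then confirm on fresh samples that successive sweeps agree. As planned, expect weakened, distorted spectra, probably skewed towards shorter wavelengths, with no dependable 2:1 ratio.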